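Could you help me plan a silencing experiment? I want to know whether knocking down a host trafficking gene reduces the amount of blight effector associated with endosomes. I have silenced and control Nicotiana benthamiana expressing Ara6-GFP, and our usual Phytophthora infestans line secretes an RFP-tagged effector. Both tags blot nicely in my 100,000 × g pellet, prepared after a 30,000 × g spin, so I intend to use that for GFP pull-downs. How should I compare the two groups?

First, move your main pull-down to the 30,000 × g pellet. It holds more large compartments and is where effector is most likely to co-purify with Ara6. Your present fraction may give such a faint control signal that no reduction could be measured. Its strong crude bands do not show that the tags share a compartment, as the effector could be in pathogen vesicles.

Run a pilot on densely inoculated control leaves at day three or four. Keeping detergent out throughout, homogenize, remove debris, collect both successive pellets and capture each on anti-GFP beads. Compare tissue-matched eluates for total RFP signal and RFP divided by captured Ara6. This check matters because the pattern is known only qualitatively, for very few effectors.

Then fix the better fraction for both groups and process independent batches side by side. Within each batch, divide the silenced RFP-to-Ara6 ratio by the control ratio. Measure infection too, since poorer colonization would also lower the signal. Confirm that the beads exclude an RFP-tagged extracellular protein and ER, Golgi and chloroplast markers.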